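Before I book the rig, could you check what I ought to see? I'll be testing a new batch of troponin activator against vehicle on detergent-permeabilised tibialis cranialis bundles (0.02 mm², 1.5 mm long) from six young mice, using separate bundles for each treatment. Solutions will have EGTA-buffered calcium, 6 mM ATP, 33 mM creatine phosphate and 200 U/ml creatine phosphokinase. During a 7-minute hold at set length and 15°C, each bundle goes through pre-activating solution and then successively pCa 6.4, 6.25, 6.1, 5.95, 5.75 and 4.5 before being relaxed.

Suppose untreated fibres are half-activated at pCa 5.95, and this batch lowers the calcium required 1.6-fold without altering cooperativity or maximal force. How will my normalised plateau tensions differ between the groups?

A 1.6-fold fall in the calcium requirement shifts the midpoint by log10(1.6), or 0.20 units, from pCa 5.95 to about 6.15. The question is whether the bundles remain fit to show this throughout seven minutes of rising activation.

The core of each bundle consumes ATP and accumulates phosphate, and treated bundles start working earlier. However, the radius is only about 80 µm, so small solutes exchange over roughly seconds to tens of seconds. At 15°C, a rough estimate puts the fall in core creatine phosphate at a few millimolar out of 33 mM, leaving ATP well buffered. The accompanying phosphate may depress force and calcium sensitivity slightly, but similarly in both groups at matched activation. About a minute per step should also allow plateaus to develop.

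Sustained contraction could also make sarcomeres uneven and lower the final pCa 4.5 reference, inflating the normalised values. A 5% loss would turn 50% into about 53%, far short of the expected treatment effect. Cool temperature and a single ascending series should keep rundown modest.

The treated curve should therefore show a parallel shift of about 0.20 pCa units towards lower calcium. Exact tensions depend on cooperativity, so the following are rough values assuming a Hill coefficient of 4. Vehicle and treated bundles should give, respectively, 2% and 9% of maximum at pCa 6.4, 6% and 29% at 6.25, 20% and 62% at 6.1, 50% and 87% at 5.95, and 86% and 98% at 5.75. Both reach 100% at pCa 4.5 by definition, and their absolute maximal tensions should also match. The largest separation, about 40 percentage points, falls around pCa 6.1 to 5.95, which the planned series covers well.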